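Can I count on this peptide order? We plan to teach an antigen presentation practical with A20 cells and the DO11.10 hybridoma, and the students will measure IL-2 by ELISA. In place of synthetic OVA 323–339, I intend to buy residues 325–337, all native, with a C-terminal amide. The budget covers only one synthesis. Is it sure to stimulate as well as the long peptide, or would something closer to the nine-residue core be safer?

Yes, you can count on that design. With I-Ad on A20 cells and DO11.10 as the responder, amidated 325–337 has the full activity of 323–339.

Moving closer to the core is the risky choice. The core begins at residue 329, called P1, so your peptide carries four native residues ahead of it and starts at P-4. The customary cut at P-2, residue 327, looks sufficient because it retains the standard backbone contacts. However, your students would need about seven times as much of that peptide for a half-maximal response, and their curves would level off about a third lower. Padding it with two glycines brings the plateau back but recovers only some of the potency. The flank may steady the peptide on I-Ad or shield it from proteases, but your choice doesn't depend on settling that.

Someone may point out that your peptide still contains a second binding register, 327–335. It does, and it is fully active anyway. Leave valine 327 and the core unchanged, and order 325–337 with the amide.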